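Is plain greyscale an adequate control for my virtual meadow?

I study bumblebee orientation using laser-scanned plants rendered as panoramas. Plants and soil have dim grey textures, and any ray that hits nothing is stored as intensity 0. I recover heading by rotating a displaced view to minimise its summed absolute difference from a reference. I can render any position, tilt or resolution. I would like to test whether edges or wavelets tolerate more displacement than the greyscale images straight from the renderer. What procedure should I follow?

A hasty verdict would dismiss your greyscale control as unfair just because the scene is outdoors. That objection applies when bright sky meets dark vegetation. The large differences can then dominate pixel matching, while edges and wavelet details gain simply by turning uniform sky into zeros. Your empty rays are already stored as 0, beside dim plants and soil. Zeroing the sky would return identical images, so use the renderer's output as your control, just as you planned.

1. Choose reference locations throughout the meadow. At each, render a stored view and a series of views displaced sideways, recording the true headings.
2. Produce greyscale, edge and wavelet versions at 0.5, 1, 2 and 4°/px. First-level vertical Haar detail magnitudes are a good starting point, and horizontal details are worth trying at coarse resolutions.
3. Run your rotation search on every pair, and mark any heading error greater than 22.5° as a failure.
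4. For each combination, report the displacement at which 10% of locations fail. Vary the error threshold to confirm that the ranking does not hinge on it.
5. Run everything again with 5° and 10° of pitch and roll, and then with an obstruction added.

Any encoding that outperforms your greyscale images can be credited with beating pixel intensities in that condition. Do not be surprised if pixels are competitive. In level, unobstructed views, wavelets have their best prospects at 0.5°/px, where distant plants still supply fine detail and act as stable landmarks. You can see which plants matter by adding up coefficient magnitudes in each column.

There is little evidence on how well such rankings transfer between habitats, so rely on your own measurements. If you later model complete flights, where the correct reference view is unknown, measure them again.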